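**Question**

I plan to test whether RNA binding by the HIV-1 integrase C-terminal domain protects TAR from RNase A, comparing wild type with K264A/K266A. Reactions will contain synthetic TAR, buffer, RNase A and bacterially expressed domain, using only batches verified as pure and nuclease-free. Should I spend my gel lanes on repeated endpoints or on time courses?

**Best answer**

Nuclease carryover would be most people's worry, but your batch testing covers it. You are also reading a mutant's defect as the loss of one interaction, which can mislead when its residues serve another partner in the experiment. This mutation weakens binding to host INI1/SMARCB1 about as much as to RNA, so a maturation defect couldn't be pinned on RNA alone.

Your tubes contain no INI1, though. Bacteria don't make it, and you add no host material, so losing that contact cannot change protection.

Go ahead with the pair as planned, and use time courses. Run equal protein concentrations beside a reaction without the domain, fit the disappearance of intact TAR, and compare rates across three independent experiments.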